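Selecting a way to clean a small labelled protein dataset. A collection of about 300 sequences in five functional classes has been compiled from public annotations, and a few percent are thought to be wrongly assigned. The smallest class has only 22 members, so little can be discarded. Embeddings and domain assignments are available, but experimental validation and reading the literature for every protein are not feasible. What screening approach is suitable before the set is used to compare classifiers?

Use embeddings and domains together to flag suspects, then review only those. Flag proteins when at least four of their five nearest neighbours by cosine distance belong to another class, or when they lack their class's expected domain. Check annotation evidence for the top 15 to 20, starting with those failing both tests.

A mislabelled family can pass the neighbour test, so also tabulate each class by domain. If an odd group came from GO, check that its term fits your class definition, since a wrong link between terms passes evidence filters.

Relabel only on independent evidence, remove clear fragments or proteins outside all five classes, and keep ambiguous cases marked as uncertain. Inspect all 22 members of the smallest class, since neighbour voting penalises rare classes. Cleanlab is an alternative, but suits larger sets better.

Removing proteins merely because embeddings misplace them would favour embedding-based classifiers. Freeze the labels before comparing, keep close homologues in the same fold, and report macro-F1 with and without the uncertain cases.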